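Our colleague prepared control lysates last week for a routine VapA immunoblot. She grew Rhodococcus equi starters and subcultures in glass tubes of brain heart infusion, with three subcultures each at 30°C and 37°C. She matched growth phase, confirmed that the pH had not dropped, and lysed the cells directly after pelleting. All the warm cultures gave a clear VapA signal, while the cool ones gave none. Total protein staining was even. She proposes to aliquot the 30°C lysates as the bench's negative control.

Her proposal is sound. The concern with this kind of control arises when the bacteria grow in plastic, since certain lots induce vapA at a temperature that ought to repress it. Her starters and subcultures were all in glass, so there is no plastic growth vessel to qualify and no reason to repeat the work.

The blot can be read in the usual way. The 37°C lanes show that the antibody and detection worked, and the even stain argues against poor loading or transfer in the blank lanes. Undetectable VapA is what a neutral 30°C culture should give.

She should freeze single-use aliquots of both sets, labeled with strain, date, medium, temperature and growth vessel. Ordinary microcentrifuge tubes are suitable, because lysed cells cannot mount an expression response. Each later blot should carry one aliquot of each control at the same protein load as the samples. Her record should say "VapA not detected," since a little transcript is normal under these conditions and the blot does not establish complete silence.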